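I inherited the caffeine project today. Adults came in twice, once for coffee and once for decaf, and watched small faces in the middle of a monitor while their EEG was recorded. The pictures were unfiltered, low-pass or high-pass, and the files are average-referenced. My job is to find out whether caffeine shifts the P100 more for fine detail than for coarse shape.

I will measure at PO7 and PO8 throughout, after confirming a positive peak for every picture type under both drinks. Small, central high-pass faces can turn O1, Oz and O2 negative, so there I might mistake a change in that negativity for a P100 effect. Not every lab sees this, and merging conditions could bury it, so I need separate plots at all five channels.

With no agreed order of peak size or timing, I will assume none. My shared window starts as 60 to 140 ms and stretches later until every peak fits comfortably.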